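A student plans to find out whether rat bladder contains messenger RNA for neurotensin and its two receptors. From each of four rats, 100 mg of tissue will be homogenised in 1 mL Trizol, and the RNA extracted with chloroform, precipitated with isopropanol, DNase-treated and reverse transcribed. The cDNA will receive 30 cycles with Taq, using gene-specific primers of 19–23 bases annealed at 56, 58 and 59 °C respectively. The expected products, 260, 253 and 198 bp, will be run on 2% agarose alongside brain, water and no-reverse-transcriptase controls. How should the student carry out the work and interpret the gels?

A bladder band of the expected size indicates that the corresponding mRNA is present, provided the controls behave. The student should homogenise fresh or snap-frozen tissue thoroughly under RNase-free conditions, add 0.2 mL chloroform, precipitate the aqueous phase with 0.5 mL isopropanol and wash the pellet in 75% ethanol. After DNase treatment and a quality check, about 1 µg of RNA per rat can be reverse transcribed. Each primer pair should be run separately at its own annealing temperature, and the products compared with a 100 bp ladder. Brain should give all three bands, while water and no-reverse-transcriptase lanes should be blank.

Could an unrelated sequence give a convincing false band? Both primers would have to bind the same unintended cDNA, facing each other, at almost exactly the intended spacing. That is very unlikely with gene-specific primers of 19–23 bases annealed at 56–59 °C for only 30 cycles. Mispriming usually produces smears or bands of other sizes, and primer dimers run well below 198 bp.

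The straightforward interpretation therefore holds. Clean bands at 260, 253 and 198 bp, aligned with the brain products and repeated across the four rats, show that bladder contains mRNA for neurotensin and its two receptors, respectively. A missing band, when brain is positive and the same bladder cDNA amplifies another target, means that transcript is absent or below the detection limit.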